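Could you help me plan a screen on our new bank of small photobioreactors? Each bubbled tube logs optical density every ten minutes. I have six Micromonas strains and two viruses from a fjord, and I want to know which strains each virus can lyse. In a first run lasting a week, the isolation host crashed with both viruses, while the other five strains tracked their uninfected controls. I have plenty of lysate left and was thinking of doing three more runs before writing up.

Put your next effort into testing all six strains in soft agarose as well as in the reactors. A strain that keeps growing in liquid can be cleared by the same virus on a plate, and occasionally the reverse happens. More reactor runs cannot reveal this. Nor can your isolation host, since a highly susceptible strain tends to lyse either way.

1. Split each exponentially growing starter between the two formats. Use the same lysate, light and temperature, and include any reference viruses you want to compare, because published scores may no longer hold.
2. Embed cells in medium with 0.15% agarose and spot 3 µl of lysate in duplicate. After seven days, score clearing as strong, small or turbid, or absent.
3. Start the reactors at about 10^6 cells and 10^7 virus particles per ml. For about fifteen days, sample for chlorophyll fluorescence alongside your density log, dividing infected by control readings. Inspect whole curves for slow lysis or regrowth.
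4. Count particles in all cultures and calculate ln(final concentration / initial concentration), since virus can accumulate without a crash. Confirm rises by titrating on the isolation host against a cell-free control.
5. Repeat disagreements with a dilution series. Concentrated lysate might clear a spot without replicating, whereas discrete plaques at high dilution indicate propagation.
6. Report plate lysis, liquid lysis and virus production separately. Call reproducible disagreements "assay-dependent" and double negatives "no detected lysis".

If a strain will not grow in agarose, vary its virus dose in the reactors and limit your conclusion to liquid.

The evidence for this effect comes from Ostreococcus, and its cause is unsettled. Growth conditions, dose and the ease of seeing a local clearing may all contribute. Your paired tests will show how much it matters for Micromonas.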